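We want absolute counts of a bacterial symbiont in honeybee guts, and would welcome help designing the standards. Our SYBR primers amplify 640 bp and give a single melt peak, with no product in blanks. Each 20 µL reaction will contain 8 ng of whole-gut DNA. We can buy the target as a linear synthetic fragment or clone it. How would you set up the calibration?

Primer dimers are what people usually fear with SYBR, but your single peak and clean blanks argue against them.

Whichever source you choose, the reference will be isolated target, while the unknown is buried in other material. Reading one against the other assumes that those surroundings make no difference, and any effect they have on a repeated multiplication is magnified.

Your gut wells will contain 0.4 ng/µL of bee and microbial DNA, and the standards almost none. Slower amplification of the standards would exaggerate symbiont loads.

In long SYBR assays on soil and microbial DNA, such nearly empty wells can be much less efficient while still producing a convincing standard curve. The evidence is narrow and doesn't cover bees, so treat this as something to check.

Use the linear fragment, and prepare two master mixes, one plain and one with 0.05 ng/µL final of a carrier that your primers cannot bind. Run high and low standards and several gut extracts in both, and derive efficiencies from the individual curves. If the effect is present, the standards should trail in the plain mix and catch up with carrier. In that case, keep carrier in the mix for all wells, and not merely in the standard diluent.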